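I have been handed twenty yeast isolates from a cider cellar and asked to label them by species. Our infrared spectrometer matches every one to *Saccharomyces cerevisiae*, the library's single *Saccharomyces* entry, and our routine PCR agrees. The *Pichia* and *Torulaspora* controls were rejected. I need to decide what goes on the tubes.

The usual approach accepts a passing match backed by PCR, but a sister species missing from the library can pass both. It shares spectral features and primer sites, and has no entry to compete for the match. My rejected controls are too distant to test that possibility. I will write "*Saccharomyces* sp.", note the presumptive species, and name isolates only after comparing several gene sequences with those of type strains. Experience varies between laboratories, so I will also run a confirmed close relative, *S. paradoxus*, through both tests to see whether ours reject it.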